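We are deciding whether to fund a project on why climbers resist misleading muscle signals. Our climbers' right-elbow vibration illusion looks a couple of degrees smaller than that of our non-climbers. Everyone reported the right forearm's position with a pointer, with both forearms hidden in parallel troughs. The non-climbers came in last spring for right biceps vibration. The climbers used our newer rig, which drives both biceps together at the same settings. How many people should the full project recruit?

Do not base recruitment on that gap, because the change of rig could explain all of it. When forearms are parallel, stimulating the second biceps lowers the judged arm's illusion by around a fifth, or 2–3°. Asking only about the right arm does not prevent this. Since only climbers received it, your data cannot separate climbing from stimulation.

First retest both groups on one rig, with the left vibrator off and the left forearm turned outward about 90° at matching elevation. Use identical flexor contractions beforehand, wait for baselines to recover, and score baseline minus vibrated angle above horizontal.

Also include left vibration in that posture, and both vibration conditions in the parallel troughs, randomising at least three repeats of each. If adding left vibration recreates the gap within individuals, mainly with parallel arms, the rig is a sufficient explanation. Simply adding 2–3° to the old scores is unsafe, because that estimate has a narrow basis and may not fit climbers.

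Decide on funding from the matched comparison, and calculate recruitment from its variability and the smallest group difference worth pursuing.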